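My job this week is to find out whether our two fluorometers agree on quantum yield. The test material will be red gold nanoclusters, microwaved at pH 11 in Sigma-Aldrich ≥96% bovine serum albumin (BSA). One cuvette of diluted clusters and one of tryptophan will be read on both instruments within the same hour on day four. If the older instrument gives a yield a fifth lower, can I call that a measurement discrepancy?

I need to ask whether the sample itself could differ between readings. With these clusters, that becomes an issue when preparations use different albumin. The ≥96% grade gives roughly 30% lower quantum yield than ≥98%, and adding palmitic acid to defatted BSA raises its yield. If each instrument had its own preparation from a different bottle, a real difference in emission could pass for an instrument fault.

Here the same cuvette goes into both instruments within an hour. Its protein, fatty acids and population of clusters go with it. However the grade influences emission, that influence is identical in the two readings. I am also not being asked to maximize brightness, so the ≥96% material suits the job.

The ordinary comparison is right. On each fluorometer I'll excite at 280 nm, integrate the 650 nm band and calculate the yield against tryptophan at 0.12. Then I'll divide one result by the other. If the older instrument comes out a fifth lower, I'll report a 20% measurement discrepancy between them.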